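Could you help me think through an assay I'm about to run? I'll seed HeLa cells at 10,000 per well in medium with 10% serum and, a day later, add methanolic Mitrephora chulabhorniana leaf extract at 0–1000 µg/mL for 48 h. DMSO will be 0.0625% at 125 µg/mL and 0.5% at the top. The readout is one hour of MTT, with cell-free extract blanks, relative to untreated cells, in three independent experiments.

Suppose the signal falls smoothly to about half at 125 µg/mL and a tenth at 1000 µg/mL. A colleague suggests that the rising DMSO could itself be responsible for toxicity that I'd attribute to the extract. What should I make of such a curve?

Your colleague's idea is best judged by picturing an inert extract. You would then have a DMSO titration, and HeLa cells should read essentially 100% at 0.0625% and, roughly, 85–100% at 0.5%. To explain your curve, those concentrations would have to remove half and nine tenths of the signal, far beyond their usual effects. Solvent might contribute a little at the top, but hardly at the midpoint.

MTT responds to formazan production, so leaf pigments and reducing polyphenols can also contribute absorbance. Your cell-free blanks address this, provided they receive MTT, and such interference would tend to raise the reading and hide toxicity. Less formazan can, however, reflect fewer cells or less reducing activity per cell, which limits what you can say about mechanism.

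I would read the curve as a real, dose-dependent reduction in metabolic viability caused by the extract, with a 48-hour IC50 of about 125 µg/mL. Run it as planned, adding 0.5% DMSO wells to measure any small solvent contribution at the top dose. If you later want to distinguish killing from growth arrest, follow up with cell counts and a death stain.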